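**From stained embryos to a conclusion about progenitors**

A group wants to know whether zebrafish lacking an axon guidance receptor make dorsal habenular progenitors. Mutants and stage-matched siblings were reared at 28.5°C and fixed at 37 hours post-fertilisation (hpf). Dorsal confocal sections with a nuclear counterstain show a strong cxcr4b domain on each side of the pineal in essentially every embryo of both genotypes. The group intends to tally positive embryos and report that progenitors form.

The usual approach counts paired cxcr4b domains as habenulae, and its flaw is that pineal projection neurons express the same gene. Whether that matters follows from how the image arises.

A probe reports transcripts regardless of which cells contain them. After background is removed, the epithalamic signal is approximately

S = P + L + R,

where P comes from the pineal, and L and R come from the left and right habenulae.

Around 28 hpf, R is essentially zero and L is small or zero, so a normal embryo gives S ≈ P. A mutant with an intact pineal and no habenular progenitors also gives S ≈ P. Because the pineal neurons lie on both sides of the midline, both embryos appear to have paired habenulae.

These embryos, however, were fixed at 37 hpf. From about 36 hpf, L and R are normally robust, and the sections place the domains outside the pineal, so P cannot account for them. That age threshold has only modest evidence behind it, but the positive siblings confirm it for this clutch. The ordinary tally is therefore valid and proceeds as follows.

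1. Include every embryo whose sections cover both habenulae and whose staining worked, as judged by retinal cxcr4b.
2. With genotypes hidden, mark the left and right domains as present or absent.
3. For each genotype and side, calculate f = positive embryos / scorable embryos.
4. Compare the fractions, giving the counts alongside them. Failure to form progenitors would push mutant f towards zero while sibling f stayed near one.

Here f is near one in both groups, so the group should report that dorsal habenular progenitors form in the mutant. The experiment needs no repeating. Whether those cells go on to become neurons is a further question, addressed by brn3a at 48 hpf, and the separately derived ventral habenula lies outside this measurement.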